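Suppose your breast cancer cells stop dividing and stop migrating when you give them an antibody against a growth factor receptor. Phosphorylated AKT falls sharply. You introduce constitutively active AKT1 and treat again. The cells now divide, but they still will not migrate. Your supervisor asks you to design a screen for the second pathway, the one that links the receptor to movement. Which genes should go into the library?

Results like these often arise when a treatment silences several sister kinases and you give just one back. The antibody can reduce the activity of every AKT isoform present. You replaced AKT1, so any job belonging to AKT2 or AKT3 may remain undone. A library that omits AKT signaling could therefore omit the answer.

Before ordering it, find out which isoforms are expressed and inhibited. If there are several, knock down each alone, verify that the others are spared, and measure division and migration together. That is your most informative experiment. Does division follow AKT1 while migration follows a sibling? If single knockdowns do nothing, combine them.

Also ask whether two different pan-AKT inhibitors stop migration without the antibody. Then test the shared upstream control by depleting PTEN, which restrains all three isoforms, and seeing whether the antibody's effect weakens. Remember that PTEN affects more than AKT.

If these tests agree, attempt rescue with the implicated isoform and build your library around its targets. Screen elsewhere if migration survives verified inhibition of the whole family.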